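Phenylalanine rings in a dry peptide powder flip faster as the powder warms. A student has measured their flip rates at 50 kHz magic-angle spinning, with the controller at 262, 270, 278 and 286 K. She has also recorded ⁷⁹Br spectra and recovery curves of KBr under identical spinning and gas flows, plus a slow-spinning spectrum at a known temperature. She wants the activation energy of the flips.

Between two temperatures, Ea = R·T_cold·T_warm·ln(k_warm/k_cold)/(T_warm − T_cold). A span inflated by half therefore removes about a third of Ea.

Friction makes T = T_set + h, so the true span equals the controller's span plus the change in h. Since h need not be constant, reproducing the controller's span cannot validate a thermometer.

Bromine relaxation, in seconds and kelvin, follows T1 = 0.0145 + 5330/T² + 1.42×10⁷/T⁴ + 2.48×10⁹/T⁶, calibrated up to about 296 K. Differentiating there gives roughly 0.5% per kelvin. Opposite 2% errors at the endpoints thus add about 8 K, enough to inflate a 16 K span by half.

She consequently needs the drift-corrected shift as well: T = T_ref − (δ − δ_ref)/0.025, with δ in ppm and her slow-spinning spectrum as the reference.

These readings can differ by around 10 K, and choosing between them requires a third. Sealed neat methanol supplies T = 409.0 − 36.54Δ − 21.85Δ² over 180–330 K. Because Δ is a peak separation in ppm, drift cancels.

She should run it under matching conditions and adopt it if another span agrees within 1–2 K, or otherwise report Ea on each scale. Findings vary between laboratories, so make this comparison on your own equipment.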